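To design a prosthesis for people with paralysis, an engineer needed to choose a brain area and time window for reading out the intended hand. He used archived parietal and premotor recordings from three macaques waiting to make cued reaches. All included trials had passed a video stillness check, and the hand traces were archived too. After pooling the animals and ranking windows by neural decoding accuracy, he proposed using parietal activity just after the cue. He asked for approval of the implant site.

The review advised holding that decision until he knew whether the signal exists without movement. Monkeys can twitch the instructed hand below even a 1–2% video threshold. A neural decoder will readily exploit the resulting sensory feedback, which a paralyzed user may lack.

He should first express each hand's luminance and centroid position relative to pre-cue values. Within each monkey's accepted trials, he should train a linear discriminant to predict the instructed hand from those traces alone. Held-out accuracy should be compared with label shuffles throughout the cue and delay. Plotting the hands separately will show whether either moves when the neural signal appears.

Most importantly, he should redo the ranking in monkeys whose motion stays at chance. If early parietal information persists there, the proposal gains support. If it vanishes, it may be movement-related, and he should favor an area and window that remain informative in those monkeys. If every monkey's motion predicts the hand, this archive cannot settle the choice. Even uninformative video leaves isometric contraction open, which requires electromyography.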